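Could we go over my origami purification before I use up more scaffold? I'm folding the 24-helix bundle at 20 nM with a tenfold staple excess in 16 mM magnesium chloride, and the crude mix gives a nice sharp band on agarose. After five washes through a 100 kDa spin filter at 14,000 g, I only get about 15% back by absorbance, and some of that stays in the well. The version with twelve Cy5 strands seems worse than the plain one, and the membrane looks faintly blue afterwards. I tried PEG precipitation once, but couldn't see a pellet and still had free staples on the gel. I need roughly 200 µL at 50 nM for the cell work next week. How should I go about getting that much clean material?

I'd return to PEG, because your origami is probably sticking and aggregating on the filter, made worse by Cy5. You need 10 pmol, so fold 1 mL, but trial 50 µL first.

Mix 1:1 with 15% PEG 8000, 5 mM Tris, 1 mM EDTA and 505 mM NaCl, keeping final magnesium at 10 mM or above. Spin at 16,000 g for 25 minutes at room temperature. Invisible pellets are normal, so mark the tube's outer side and remove all supernatant, which carries the staples. Resuspend and repeat, then dissolve the full batch overnight in 150 µL folding buffer. Check by gel and absorbance before diluting.

If the Cy5 version still aggregates, try filters blocked with BSA, at 2,000 to 4,000 g, with three washes in 5 mM magnesium.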